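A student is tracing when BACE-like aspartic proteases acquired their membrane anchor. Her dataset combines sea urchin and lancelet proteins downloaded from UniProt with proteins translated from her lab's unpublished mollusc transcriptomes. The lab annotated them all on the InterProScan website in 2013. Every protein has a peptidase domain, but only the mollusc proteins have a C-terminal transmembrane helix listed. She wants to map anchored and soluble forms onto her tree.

**1. Can she score the sea urchin and lancelet proteins as soluble?**

No, they are undetermined. Around 2013, the website could silently omit transmembrane predictions for exact UniProt matches while reporting domains normally. Recognized sequences probably received stored results that excluded licensed predictors. Her unpublished sequences would have been calculated afresh, so the apparent evolutionary pattern may only reflect database membership.

**2. How should she retest them?**

She should run TMHMM and SignalP directly on all the originals. If restricted to InterProScan, she should disable precalculated lookup or make one recorded, conservative substitution in a working copy, away from termini, hydrophobic segments and catalytic motifs. Evidence for the omission is limited, so she should also submit a known UniProt membrane protein unchanged and altered. Helices appearing only after alteration confirm that her version is affected.

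**3. What justifies each label on the tree?**

A C-terminal helix beyond the peptidase domain supports anchoring, whereas an N-terminal one may be a signal peptide. "Predicted soluble" requires that the predictor demonstrably ran and found no anchor, and that homologs or transcripts show the sequence is complete.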